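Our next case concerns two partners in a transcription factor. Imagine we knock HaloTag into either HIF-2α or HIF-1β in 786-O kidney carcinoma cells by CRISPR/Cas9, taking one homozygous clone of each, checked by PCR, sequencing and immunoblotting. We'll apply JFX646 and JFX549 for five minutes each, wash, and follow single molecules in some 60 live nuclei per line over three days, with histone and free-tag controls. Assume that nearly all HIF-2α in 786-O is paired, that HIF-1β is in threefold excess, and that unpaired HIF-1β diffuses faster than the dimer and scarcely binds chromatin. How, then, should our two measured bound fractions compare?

Let's draw 100 HIF-2α molecules and 300 HIF-1β molecules, giving about 100 dimers and 200 spare β subunits. If a fraction b of dimers is on chromatin, we read b for HIF-2α and b/3 for HIF-1β.

Tracking works best on stable nuclear proteins whose labelled molecules represent the whole pool. HIF-2α would ordinarily be destroyed in oxygen, but 786-O lacks functional VHL, so it persists. These cells also lack functional HIF-1α, removing the obvious competing partner, and homozygous tagging lets our brief labelling sample paired and unpaired molecules alike.

We also rely on catching fast molecules before they leave focus. Losing free HIF-1β would inflate its bound fraction, but we would need to miss nearly all of it to erase the difference. Fast imaging and defocalisation correction, checked against our controls, should leave only modest bias.

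Could our single clones be atypical? They could shift the ratio somewhat, but cancelling it would take a threefold change in dimer binding or loss of the β excess. That is unlikely with verified alleles and immunoblots resembling the parental line.

We should therefore measure a HIF-1β bound fraction roughly one third that of HIF-2α. If HIF-2α were 45% bound, for illustration, HIF-1β would be about 15% bound, with a larger, faster mobile population.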